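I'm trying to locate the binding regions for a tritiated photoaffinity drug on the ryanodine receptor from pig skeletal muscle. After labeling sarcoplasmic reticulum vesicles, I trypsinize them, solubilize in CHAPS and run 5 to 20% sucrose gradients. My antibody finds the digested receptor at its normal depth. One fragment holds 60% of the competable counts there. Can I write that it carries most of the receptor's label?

So far, you can say only that it carries most of the label in the peak. The trypsinized receptor can sediment almost normally while a sizable, heavily labeled piece stays near the top, unseen by your antibody. The evidence is slender, so test your own preparation.

Run matched gradients of undigested material and digests labeled with and without excess cold drug. Examine all fractions and the pellet for protein and tritium on gels. Identify every competable band by mass spectrometry. Take particular care in the upper fractions, where the calcium pump may also be labeled and could disguise a receptor fragment.

Add up each receptor fragment's competable counts throughout the tube, allowing for how much you loaded. If a fraction f lies in shed regions, your share becomes 60% × (1 − f). An f of one quarter, for example, would leave 45%.

Check recovery against the undigested receptor. Finally, label and trypsinize purified receptor and put it directly on a gel. Additional labeled bands would support shedding, though purification can alter both labeling and cutting.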